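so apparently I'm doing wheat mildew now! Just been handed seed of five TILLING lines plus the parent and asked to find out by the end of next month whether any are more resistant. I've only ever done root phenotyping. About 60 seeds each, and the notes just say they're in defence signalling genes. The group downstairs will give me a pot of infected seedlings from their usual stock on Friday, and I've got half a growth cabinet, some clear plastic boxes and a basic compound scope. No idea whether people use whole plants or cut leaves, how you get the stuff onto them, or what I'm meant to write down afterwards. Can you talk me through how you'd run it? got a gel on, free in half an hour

I'd use cut leaves on agar, which saves seed and space. I'm assuming this is powdery mildew.

1. Sow 12 seeds per line now, including the parent, at about 18 °C with 16 hours of light. Get downstairs' susceptible variety as a control, and sow it weekly to maintain the mildew.
2. Keep Friday's pot away from clean plants, and check that it infects your parent.
3. At 10 days, lay 3 cm first-leaf segments, upper side up, on 0.5% water agar with 50 to 100 mg/L benzimidazole to keep them green. Randomise every genotype within each box.
4. Shake old spores off the stock a day beforehand. Tap fresh, dry spores down a tall cardboard tube over the leaves, aiming for 5 to 10 per mm² on a slide alongside.
5. Close the boxes and return them to the lit cabinet.
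6. At seven days, photograph and blindly score colonies per cm², percentage cover and browning.

Run this three times, comparing against the parent with plants as replicates. For promising lines, clear leaves at 48 hours, stain with Coomassie blue and count the proportion of germinated spores forming hyphae. If segments yellow early, dust whole seedlings instead.

If a line browns after infection but has as many colonies as the parent, compare their sporulation a week after a heavier dose before discarding it. Light doses may hide resistance linked to late tissue death, though that's uncertain in wheat.

Ask whether the lines are homozygous and which gene copies are hit, since the others can mask effects. Background mutations mean any winner needs confirming against wild-type siblings.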